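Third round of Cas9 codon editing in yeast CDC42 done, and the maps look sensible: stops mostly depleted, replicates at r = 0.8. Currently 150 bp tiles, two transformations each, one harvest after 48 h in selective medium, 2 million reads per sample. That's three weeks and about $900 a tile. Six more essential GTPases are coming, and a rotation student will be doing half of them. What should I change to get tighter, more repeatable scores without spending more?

I'd move money from read depth into a third independent transformation and a time course. At r = 0.8 the assay works, and the number of edited cells probably limits you more than reads do.

- Sample just after editing and at about 4, 8 and 12 generations, diluting to stay in log phase. Fit slopes per generation, which travel between experiments better than 48 h endpoints.
- Aim for 100 edited cells per variant, and keep 1,000 through transfers and PCR.
- Cut to about 200 reads per variant per sample, first subsampling existing data to check that the correlation holds.
- Scale each tile to its stop and synonymous medians, excluding C-terminal stops.

Have the student repeat one CDC42 tile first, which tests both the new protocol and the handover.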